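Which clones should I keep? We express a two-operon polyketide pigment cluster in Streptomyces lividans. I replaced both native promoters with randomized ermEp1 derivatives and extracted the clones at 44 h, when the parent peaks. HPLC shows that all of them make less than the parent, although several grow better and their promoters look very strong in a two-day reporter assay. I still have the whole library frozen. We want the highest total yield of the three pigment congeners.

Follow production over time before discarding anything. Although ermEp1 derivatives are called constitutive, they can move onset from around 12 h to around 24 h and keep product accumulating for days longer. At 44 h, you may be comparing the parent's peak with unfinished cultures.

1. Rescreen about a hundred clones at roughly 90 h. Both promoters should vary together, with their −10 and −35 boxes intact, in a host that tolerates the pigment. Expect many nonproducers and few that match the parent.

2. Grow the best clones and the parent in triplicate. Sample every 12 h for at least 96 h, adding points between 12 and 30 h. Measure dry biomass and all three congeners, since later production may draw on different precursor pools.

3. Report onset as the interval between the last negative and first positive samples. Continue until each curve levels off or falls, then compare strains at their own best harvest times.

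4. Fuse each native and synthetic promoter to a reporter in your production host and medium. At the same sampling times, calculate specific activity as (sample activity − promoterless activity) / dry biomass. Your two-day reading shows strength at that moment, but cannot show when expression starts or stops. Confirm expression within the cluster by measuring RNA.

5. Choose on total pigment, and include each single promoter replacement as a control. Balance is a separate property from timing and strength. Two strong promoters can enrich a minor congener while lowering the total, and one strong promoter paired with one near native strength may do better.

The evidence for the delay is narrow, and late transcription is a likely but unproven cause. Selecting good producers might itself favor late promoters if the product burdens the host. Plan for half a day, and let your early samples settle it.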